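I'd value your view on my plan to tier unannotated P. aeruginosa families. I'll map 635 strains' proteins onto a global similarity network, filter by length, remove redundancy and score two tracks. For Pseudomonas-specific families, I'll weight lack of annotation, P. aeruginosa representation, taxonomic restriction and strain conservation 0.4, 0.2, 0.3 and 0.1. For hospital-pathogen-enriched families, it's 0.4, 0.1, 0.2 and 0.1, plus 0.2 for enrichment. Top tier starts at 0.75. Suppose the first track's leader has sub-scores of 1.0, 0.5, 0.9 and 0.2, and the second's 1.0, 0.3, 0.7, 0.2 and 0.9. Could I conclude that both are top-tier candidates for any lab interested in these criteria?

A weighted sum lets strength on one criterion offset weakness on another, so the total reflects your priorities as well as the family itself. Your first leader gets 0.40 + 0.10 + 0.27 + 0.02 = 0.79, and the second gets 0.40 + 0.03 + 0.14 + 0.02 + 0.18 = 0.77. Both clear 0.75, narrowly.

Would another lab's weights change that? Both families score best on the criterion you weight most and worst on conservation, which you barely count. Moving just 0.1 from lack of annotation to conservation gives 0.71 and 0.69. Equal weights give 0.65 and 0.62. Those are quite reasonable choices, especially for someone who wants a target present in most strains, and both families drop out under either.

So you can only conclude that they're top tier under your weights. I'd publish the sub-scores, rerun the scoring over a range of plausible weights and cut-offs, and report how often each family keeps its tier and rank.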